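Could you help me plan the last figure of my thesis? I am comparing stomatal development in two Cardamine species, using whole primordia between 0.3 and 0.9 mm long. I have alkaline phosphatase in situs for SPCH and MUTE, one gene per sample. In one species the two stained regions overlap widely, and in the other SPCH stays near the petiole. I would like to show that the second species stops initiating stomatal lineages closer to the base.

That claim depends on the unstained blade really lacking SPCH. Colour development can overlook isolated expressing cells, which would produce both your short domain and its slight overlap with MUTE. The evidence for this is narrow, and the loss need not be equal between species, so check both directly.

First, hybridize fresh primordia with your existing DIG probes. One gene per sample is fine for comparing regions. The change that matters is detection: quench endogenous peroxidase, block, and apply mouse anti-DIG, peroxidase-conjugated anti-mouse and Alexa Fluor 488 tyramide, washing between reagents. Adjust conditions until sense controls are blank.

Next, give the tissue two days in ClearSee with 1% Calcofluor White and image its entire length by confocal microscopy. Look especially above the old boundary for clustered dots inside epidermal cells.

Finally, plot each positive cell's distance from the base, divided by primordium length, against primordium length divided by mature leaf length. Repeat without the petiole if it is nondividing. Make your claim only if SPCH still ends earlier in the second species.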